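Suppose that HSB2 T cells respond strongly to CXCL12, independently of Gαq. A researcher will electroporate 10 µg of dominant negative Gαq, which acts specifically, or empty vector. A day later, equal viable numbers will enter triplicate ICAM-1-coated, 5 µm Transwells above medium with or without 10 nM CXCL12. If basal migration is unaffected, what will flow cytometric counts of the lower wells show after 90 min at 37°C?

The comparison depends on whether anything besides Gαq differs between the two populations, so the handling deserves a look first. Electroporation and plasmid DNA stress T cells, and a cell that excludes viability dye can still move sluggishly. Both groups receive the same pulse and DNA load, however, then recover for a day and are matched for viable number. Handling may lower both yields, but a construct-specific motility defect should also appear in basal migration, which you take to be unaffected.

The ICAM-1 coating engages LFA-1 as well as providing traction, and cells must squeeze through the 5 µm pores and release the underside to be counted. If inhibiting Gαq impaired that release, cells could cross yet be missing from the lower well. Normal basal passage through the same coated filters argues against this, and a defect appearing only with chemokine would amount to the Gαq dependence you have excluded. Collecting both groups identically and counting live cells against beads or in a fixed volume will handle recovery losses and debris.

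CXCL12 can also stimulate random movement, so some of the extra cells may arrive without following the gradient. Over 90 min a substantial concentration difference should persist across the filter, and directed migration is likely to account for much of the response. Even a large random contribution would affect both groups alike. You would need wells with CXCL12 on both sides only to claim directionality specifically.

Expect low, similar counts in both groups without chemokine and a clear increase, plausibly severalfold as a rough estimate, with 10 nM CXCL12. The dominant negative and empty vector cells should give about the same stimulated counts and the same fold increase over basal migration.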